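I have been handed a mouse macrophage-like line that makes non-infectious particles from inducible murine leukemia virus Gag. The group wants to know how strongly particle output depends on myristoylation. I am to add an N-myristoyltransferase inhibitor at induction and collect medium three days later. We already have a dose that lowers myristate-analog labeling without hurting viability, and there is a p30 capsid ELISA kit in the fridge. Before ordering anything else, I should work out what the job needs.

My first thought is to run the kit on the medium and watch p30 fall. But what does the kit count? It detects capsid antigen whether or not that antigen is in a particle. Gag that cannot bind membranes may still leave the cells, apparently in soluble form. With HIV-1 Gag in macrophage-like cells, supernatant antigen can roughly triple while particles become undetectable. My ELISA could therefore point the wrong way, so I need to measure particles separately.

I will clear the medium at 3,000 g for 10 minutes and save an aliquot for "total supernatant p30". I will pellet the rest through 20% sucrose at about 120,000 g for one hour at 4°C, then blot equal proportions of each pellet, along with cell lysates. Each measurement gets divided by its matched vehicle value.

If total Gag rises, pelleted Gag falls and cellular Gag holds steady, I will read that as blocked assembly with soluble release. The evidence for the rise is narrow and may not carry over to this Gag, so I will also assay the layer above the cushion.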